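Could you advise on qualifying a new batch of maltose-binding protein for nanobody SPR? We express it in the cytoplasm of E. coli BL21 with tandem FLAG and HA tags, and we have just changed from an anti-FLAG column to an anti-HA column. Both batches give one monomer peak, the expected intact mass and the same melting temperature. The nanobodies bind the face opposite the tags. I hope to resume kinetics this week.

Your protein is made in ordinary E. coli cytoplasm, so it is unglycosylated, as its intact mass confirms. Antibody columns can shift distant epitopes when they select among differently glycosylated molecules, as with HIV-1 Env. Here there are no glycoforms to choose between, so routine qualification is enough.

Exchange the new batch into running buffer, measure its concentration and capture it at your usual level. Run a concentration series of one familiar nanobody with reference and blank subtraction. If the rates and maximum response fall within your normal variation, resume your kinetics.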